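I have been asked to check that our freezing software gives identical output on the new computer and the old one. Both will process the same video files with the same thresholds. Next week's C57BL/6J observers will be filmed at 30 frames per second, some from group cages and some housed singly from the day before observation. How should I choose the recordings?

Those mice will reach one test with two different pasts, and a past can linger in the response. Rat insulin-producing cells show this when a week's wait in serum-free culture leaves them alive but unmoved by a steroid that once made them divide. Here, isolation from 24 hours before observation can be expected to weaken fear acquisition, so the single mice may well freeze less.

To mislead me, though, housing would have to differ between the things I am comparing. I am comparing two computers reading one file. Whatever a mouse does, both receive exactly the same frames, and any disagreement belongs to the computing. I will take recordings as usual, regardless of housing, include both still and moving stretches, and compare the outputs frame by frame.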